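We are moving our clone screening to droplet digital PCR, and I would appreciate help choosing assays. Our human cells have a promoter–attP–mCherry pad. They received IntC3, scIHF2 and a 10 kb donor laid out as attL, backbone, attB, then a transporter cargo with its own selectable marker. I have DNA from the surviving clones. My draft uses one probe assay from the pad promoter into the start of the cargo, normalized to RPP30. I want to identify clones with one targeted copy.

Redesign the panel before buying probes, because that assay could score your targeted clones as zero. It assumes that the cargo lands beside the promoter. With both sites on a donor, IntC3 favors attP × attL and keeps the backbone, leaving your primers kilobases apart.

Linearize the donor map at attL and paste it into the pad. You should get promoter, attP, backbone, unused attB, cargo, attL, mCherry. Build one assay from the promoter into the adjacent backbone and another from the cargo's far end into mCherry. These att sites make for long droplet amplicons, so validate amplification first.

Also draw whole-plasmid entry through attB and entry of a backbone-free circle, and cover their junctions. Call each clone from both ends, since different products can share a junction. Normalize to RPP30 after checking its copy number in your line.

Subclone candidates, sequence both junctions, verify internal order by PCR and confirm copy number with a Southern fragment reaching the flank. Evidence for the attL preference is narrow, so retain the alternative assays.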